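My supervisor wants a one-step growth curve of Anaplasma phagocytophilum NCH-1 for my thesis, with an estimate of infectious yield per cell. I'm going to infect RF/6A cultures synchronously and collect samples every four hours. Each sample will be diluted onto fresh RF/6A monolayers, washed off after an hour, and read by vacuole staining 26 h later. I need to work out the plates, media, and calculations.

If I rushed this, my titers would sit about fourfold too low and drag the yield per cell down with them. The readout plates have their own infection cycle. Around 18 h after I inoculate them, their vacuoles begin to empty, and the little secondary vacuoles that follow don't make up the loss by 26 h.

So each readout plate gets chloramphenicol, 105 µM final, 16 h after its own inoculation, and keeps it until I fix. With staggered samples, I'll need the dosing time written on every lid. The source cultures must stay free of the drug, since their progeny production is what I'm measuring.

I'll sonicate each sample briefly and plate it at once, because free bacteria lose about half their infectivity in an hour in medium at 37°C.

After DAPI and P44 staining, I'll average four 40× fields at twofold dilutions that give halving counts below 50 per field. Units/mL will be that average × (well area ÷ field area) × fold dilution ÷ 0.1 mL inoculum. I'll plot those titers against harvest time, and get yield by dividing total units harvested by the number of infected source cells.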